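Whatever we apply to living material in order to observe it may also change it, controls included.

Mice with degenerating retinas have a spontaneous electrical rhythm in the eye. Under urethane, an anaesthetic convenient for long recordings, it becomes slower and more sharply tuned, for unknown reasons. The recording looks clean but gives the wrong frequency.

Likewise, a genetic line used to light up fly neurons can apparently shorten their branches, possibly through toxicity. Every brain from that line carries the same label, so repetition only reinforces the error. In both cases, a different preparation exposes it.

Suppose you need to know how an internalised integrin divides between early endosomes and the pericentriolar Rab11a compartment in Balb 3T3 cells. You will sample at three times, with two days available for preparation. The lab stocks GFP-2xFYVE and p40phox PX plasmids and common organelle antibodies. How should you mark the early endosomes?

Either plasmid would, like the fly label, act throughout the cells' preparation. These probes sequester PI3P and, like Vps34 inhibitors, can eliminate the central Rab11a compartment. You would risk concluding that integrin avoids a destination you had removed, although its own rerouting would need testing. Normal transferrin release would not clear the probe, nor would choosing dimmer cells. Your time points can be fixed, so no living cell needs it.

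1. Use untransfected cells, and fix a separate coverslip at each time.
2. Mark early endosomes by staining endogenous EEA1, and stain Rab11a too.
3. Collect confocal stacks, confirming on a parallel coverslip that Rab11a clusters around γ-tubulin.
4. Calculate three-dimensional Manders overlap of integrin with each compartment marker.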